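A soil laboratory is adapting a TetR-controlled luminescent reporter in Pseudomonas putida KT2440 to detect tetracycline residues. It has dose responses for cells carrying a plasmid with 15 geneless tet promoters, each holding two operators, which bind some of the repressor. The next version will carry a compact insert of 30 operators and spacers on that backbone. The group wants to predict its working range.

Copying the old calibration would probably put the working range too high and the background too low. To see why, divide the active repressor, T, into free molecules, R, and those held on N added sites:

T = R + NR/(D + R).

Here D is an effective dissociation constant, and the reporter's few sites are neglected. Light output depends on R, so matching N preserves the response only if D also stays fixed.

For TetR, bare operators behave as though D were smaller than it is inside promoters. Even geneless promoters can initiate transcription, which might hinder binding, though this is unproven. A smaller D leaves less free repressor. Background therefore rises, fold induction falls, and less tetracycline is needed for half-maximal output.

The bacterial evidence is limited to E. coli, so check the ranking in P. putida. Build several lengths of each design and titrate them beside the empty backbone, extending the doses downward. Plot midpoint, background and fold induction against operators per plasmid times copy number. Choose the shortest array that reaches the required range.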